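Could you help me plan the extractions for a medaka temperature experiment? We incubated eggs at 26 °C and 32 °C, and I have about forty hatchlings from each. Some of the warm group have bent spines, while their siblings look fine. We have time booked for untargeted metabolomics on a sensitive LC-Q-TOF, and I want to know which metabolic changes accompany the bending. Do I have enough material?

You probably do. Make each hatchling its own replicate: score its spine, freeze it separately and extract it in 500 µL of 80% isopropanol. Run 8–12 per temperature, including bent and straight fish, and pool spare controls only for quality control. Combining animals may add no usable features, and it would average away the differences you want to explain.

This advice comes from zebrafish, and results vary between labs. First compare tubes of one, two and ten hatchlings after quality filtering. Pool only if singles clearly lose coverage or metabolites you need.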